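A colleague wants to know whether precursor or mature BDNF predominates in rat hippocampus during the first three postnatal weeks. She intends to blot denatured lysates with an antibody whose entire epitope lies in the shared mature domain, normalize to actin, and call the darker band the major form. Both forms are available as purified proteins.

Darker need not mean more abundant. Purified junctophilin-2 and its fragments can blot very unequally despite sharing a complete epitope, and BDNF in lysates could turn out to do likewise. Run dilutions of a mixture of both purified forms for blotting and Coomassie staining. Divide stain intensities by sequence masses, then compare mature-to-precursor ratios between methods. A mismatch undermines her ranking whether it stems from binding or transfer, and actin cannot repair it. In that event, she should try another antibody. Pending agreement, she should follow each band separately across ages and declare neither form predominant.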